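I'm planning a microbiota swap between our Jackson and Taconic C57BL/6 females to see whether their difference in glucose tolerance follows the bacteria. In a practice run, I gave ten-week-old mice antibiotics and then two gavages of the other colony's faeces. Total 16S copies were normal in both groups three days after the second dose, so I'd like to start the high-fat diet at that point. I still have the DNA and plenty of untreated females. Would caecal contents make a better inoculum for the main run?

Caecal contents are unlikely to help, since either inoculum needs about a week to establish. Your counts also leave the swap unconfirmed, because surviving natives can refill the gut unaided.

First, sequence the saved DNA alongside stool from untreated mice of both colonies. For each direction, count the donor-specific variants gained and the native ones retained.

To keep your early diet start, cage each depleted Jackson female with an untreated Taconic female of the same age after one antibiotic-free day. Expect a donor-like community in roughly a day. Collect pellets after one and three days, begin the diet, and sample weekly. Keep partners together for a fortnight in every group, as earlier separation is untested. Donors will eat the high-fat food too.

Treat the reverse transfer as a separate problem. A colony that donates well by gavage may resist incoming bacteria despite antibiotics, and you cannot count on cage sharing to change that. Follow both directions for four weeks in a pilot with untreated and antibiotics-only controls, and commit only to those in which donor variants persist and native ones stay scarce.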